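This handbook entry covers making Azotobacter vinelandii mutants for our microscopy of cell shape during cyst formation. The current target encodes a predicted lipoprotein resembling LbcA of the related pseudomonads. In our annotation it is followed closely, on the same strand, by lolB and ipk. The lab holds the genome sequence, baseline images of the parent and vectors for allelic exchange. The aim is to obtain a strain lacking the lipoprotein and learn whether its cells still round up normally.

For this target, use a resistance cassette that has its own promoter and faces the same way as the operon, and leave it in permanently.

1. **Check the neighbors and the precedent first.** Treat lolB and ipk as essential. In Pseudomonas aeruginosa, the gene before them has resisted in-frame deletion but can be replaced by the gentamicin cassette aacC1, in the operon's direction only. That outweighs our preference for unmarked alleles. For a similar locus without precedent, build both designs from the same arms.
2. **Replace the coding region with the forward cassette.** An in-frame deletion preserves translational coupling, but it can remove an internal promoter or destabilize the transcript. If essential products run short, the mutants die and only wild type is recovered.
3. **Check that no terminator follows the marker.** Transcription must continue into lolB, which rules out omega interposons.
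4. **Preserve the lolB ribosome-binding site and start codon.** Keep any overlap with the target, because the message must still be translated.
5. **Counterselect with the cassette's antibiotic present.** This removes cells that revert to wild type.
6. **Confirm loss of the vector and every intact target copy.** Single crossovers are also resistant, and Azotobacter can carry many chromosome copies.
7. **Do not excise the marker.** The strain may depend on its promoter.
8. **Compare lolB and ipk transcripts with the parent's, and complement with the target alone.** The cassette can raise or lower their expression, which could itself change cell shape.

The precedent is qualitative and comes from one locus in one strain. Rescue by the cassette's promoter is an untested explanation, and its application to Azotobacter is an inference. You can check for effects on neighboring genes by trying both orientations, or by supplying lolB and ipk from another site and then attempting the unmarked deletion.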